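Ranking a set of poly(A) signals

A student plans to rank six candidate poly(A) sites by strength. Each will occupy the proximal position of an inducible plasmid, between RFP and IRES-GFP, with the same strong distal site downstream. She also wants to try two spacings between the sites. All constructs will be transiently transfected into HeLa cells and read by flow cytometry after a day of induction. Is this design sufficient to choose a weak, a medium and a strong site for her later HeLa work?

The design is sufficient. Transient reporters become misleading when the question is how one cell line differs from another. They understate the contrast between HepG2 and HeLa, for instance, and that comparison calls for piggyBac integration and a check against endogenous RNA. Here every construct goes into HeLa, and the things being compared are the sites. Within that line, transient transfection resolves both strength and spacing, so stable pools would add work that the question does not require.

Transfect equal amounts of each plasmid into parallel wells, including a construct with no proximal site as the baseline. Keep cell density and induction time the same, and repeat the transfection on separate days. Gate on live cells positive for both colours and calculate log2(RFP/GFP). Cleavage at the candidate site gives RFP alone, whereas distal cleavage gives both proteins, so stronger candidates produce higher values. Rank the six sites at a fixed spacing, and assess spacing with the site held constant.

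The student should proceed with transient transfection and take her three sites from that ranking.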